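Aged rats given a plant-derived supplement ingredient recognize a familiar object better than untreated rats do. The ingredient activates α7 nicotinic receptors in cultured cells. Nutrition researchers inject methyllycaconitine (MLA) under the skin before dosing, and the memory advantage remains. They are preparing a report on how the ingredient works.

Question 1. What can the report say about α7?

It should say that involvement remains unresolved because brain blockade was unverified. Little MLA crosses from blood, and in mice 10 mg/kg may engage only around a sixth of the receptors. About 20% more agonist would cancel that competition.

Question 2. What would make a stronger test?

Above all, use a blocker demonstrated to occupy nearly every brain α7 receptor. The silent agonist NS-6740 can do so in mice at 10 mg/kg subcutaneously. Confirm that it suppresses the ingredient's α7 currents and spares its other targets, then give it before a low, consistently active ingredient dose. It should stop an established α7 agonist while leaving baseline memory and exploration intact.

Question 3. Can those doses be trusted in rats?

They need checking, because the mouse evidence is limited and other laboratories have obtained blockade with injected MLA. Assay forebrain α7 radioligand binding in about four extra rats per dose, matching route and timing. Occupancy equals the percentage fall in specific binding relative to vehicle.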